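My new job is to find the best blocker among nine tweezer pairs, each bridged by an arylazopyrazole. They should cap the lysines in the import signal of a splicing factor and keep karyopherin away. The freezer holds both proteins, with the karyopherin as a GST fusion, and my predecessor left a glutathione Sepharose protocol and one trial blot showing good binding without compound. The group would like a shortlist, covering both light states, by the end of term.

The inherited protocol is tempting, but this class of compound can cling to the resin. That could drain inhibitor from solution or glue the splicing factor to the beads, and I would end up selecting for low stickiness. I need a comparison in solution, and fluorescence anisotropy provides one.

First I'll order a Cy5 peptide spanning the signal, since synthesis takes time. Using 50 nM in PBS, I'll titrate karyopherin to saturation for the baseline KD, with matched solvent.

Next I'll irradiate the compounds at 520 nm for E or 365 nm for Z, and preincubate fresh peptide with each at 20 µM, provided all stay soluble. The compound must go in before karyopherin, because it may not displace a tight complex. Order would be irrelevant at true equilibrium, so I'll fix my timings and watch for drift. My karyopherin stock will contain the same peptide and compound concentrations to prevent dilution.

I'll fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total karyopherin, and r0 and rmax are the starting and saturating anisotropies.

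My score will be apparent KD over baseline KD, which is neither an IC50 nor a Ki. Large reproducible shifts make the shortlist, and anything resembling solvent goes. If a curve doesn't plateau, I'll extend it and compare confidence intervals, accepting ties however good R² looks.

I also need total intensities, a free-dye control and an aggregation check, since quenching alone proves no competition.

This approach has little testing behind it and finds inhibitors better than it orders them. A peptide could also miss isomer effects that need the whole protein. I'll confirm by full-length pull-down wherever bait-free beads, given compound and splicing factor, neither stay yellow nor retain extra protein.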